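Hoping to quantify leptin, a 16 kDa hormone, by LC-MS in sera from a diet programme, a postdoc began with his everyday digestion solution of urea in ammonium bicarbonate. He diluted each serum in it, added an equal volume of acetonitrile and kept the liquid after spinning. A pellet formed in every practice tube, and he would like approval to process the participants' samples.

He should change both the diluent and the percentage first. Use one volume of serum, one of pure water and three of acetonitrile, giving 60%. Abundant proteins then precipitate while small ones generally stay dissolved, whereas his 50% leaves more albumin behind. Added salt pulls small targets down at lower percentages, so even bicarbonate, though unproven, is best avoided. Urea may keep albumin soluble, and acetonitrile already partly denatures proteins. A visible pellet does not show where leptin went, so he should immunoblot both fractions before committing the samples.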